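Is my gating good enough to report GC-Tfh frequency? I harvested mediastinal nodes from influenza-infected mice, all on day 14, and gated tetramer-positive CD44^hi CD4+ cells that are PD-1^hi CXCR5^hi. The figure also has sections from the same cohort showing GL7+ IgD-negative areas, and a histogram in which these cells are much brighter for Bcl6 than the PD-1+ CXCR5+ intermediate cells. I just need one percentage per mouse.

Yes, use that gate. It can mislead around days 6–7, when cells with only intermediate Bcl6 enter it before germinal centers have formed. Your harvest is from day 14, with germinal centers visible and Bcl6 well above the intermediate population, so that concern does not apply.

Divide each mouse's high-gate count by its tetramer-positive CD44^hi CD4+ count, multiply by 100, and state the denominator in your legend. Labs disagree somewhat about the early pattern, so check it in your own mice if you ever add earlier harvests.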